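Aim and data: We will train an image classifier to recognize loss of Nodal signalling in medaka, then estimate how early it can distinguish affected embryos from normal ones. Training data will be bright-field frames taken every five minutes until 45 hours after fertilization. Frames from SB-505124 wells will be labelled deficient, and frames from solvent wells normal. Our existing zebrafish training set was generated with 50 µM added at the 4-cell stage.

Valid labels require a later treatment in medaka. Exposure before the blastula stage causes disintegration, so copying the zebrafish procedure would risk training a detector of dying embryos. We will therefore admit only embryos placed in continuous 7.5 µM inhibitor as morphologically confirmed blastulae (stages 10–11). The deficient label will require an intact embryo that eventually shows missing somites and severe nervous system abnormalities, with cyclopia expected often. Disintegrated embryos will form a separate category. As the supporting evidence is narrow, we will inspect a first plate against its controls before training.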